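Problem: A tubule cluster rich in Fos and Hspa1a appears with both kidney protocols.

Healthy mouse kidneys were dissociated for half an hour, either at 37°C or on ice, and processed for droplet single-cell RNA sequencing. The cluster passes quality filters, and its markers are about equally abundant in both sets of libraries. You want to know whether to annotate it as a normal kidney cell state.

Mark its origin as unresolved. Ice slows transcription but can still induce heat shock and cold-specific genes, so both protocols could create this cluster. Evidence across tissues is thin, so test yours.

Repeat each digest with 10 mM 4-thiouridine for 30 minutes, shielded from light. Fix in methanol, alkylate with iodoacetamide, quench with DTT, and sequence. Compare each gene's T-to-C conversion rate with an unlabeled digest and, where feasible, kidney labeled equally long in the animal and homogenized. High rates only after labeled digestion indicate induction. High rates in intact kidney too may reflect rapid turnover.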